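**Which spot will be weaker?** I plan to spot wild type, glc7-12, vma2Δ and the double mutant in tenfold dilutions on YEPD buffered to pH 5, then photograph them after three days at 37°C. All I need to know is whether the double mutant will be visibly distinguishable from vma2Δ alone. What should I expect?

**Best answer:** You are using a conditional allele on a medium chosen for another mutation, and changing the medium can make a restrictive temperature permissive. That does happen here: for unknown reasons, the glc7-12 single mutant grows at 37°C on pH 5 YEPD, as does rsp5-1. It would mislead anyone whose argument required that single mutant to fail.

Your comparison, though, is between the two strains lacking VMA2, and it comes out the same however well glc7-12 grows alone. Expect vma2Δ to grow and the double mutant to grow very poorly. Spot the plates as planned and compare those two rows directly.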